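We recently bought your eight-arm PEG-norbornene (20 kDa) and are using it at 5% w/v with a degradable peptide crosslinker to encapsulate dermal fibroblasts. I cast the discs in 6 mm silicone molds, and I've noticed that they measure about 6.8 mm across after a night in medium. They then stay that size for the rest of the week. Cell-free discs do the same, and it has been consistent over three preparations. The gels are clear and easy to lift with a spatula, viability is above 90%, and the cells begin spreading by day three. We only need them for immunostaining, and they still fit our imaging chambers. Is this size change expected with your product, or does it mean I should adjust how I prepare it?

Yes, this is expected, and you don't need to change your preparation. PEG gels take up water after curing until they reach equilibrium. Going from 6 to 6.8 mm is about 13% in diameter, or roughly 45% in volume if swelling is uniform, which is reasonable for this formulation. The stable size, good viability and spreading all indicate a sound gel.

For your immunostaining, a few things help:

- Fix in 4% paraformaldehyde for about 30 minutes at room temperature.
- Incubate antibodies overnight at 4 °C and use several hour-long washes, since diffusion through gels is slow.
- Store and image the discs in PBS, because hardening mountants can shrink them.

If you ever need an exact diameter, trim the swollen discs with a biopsy punch.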